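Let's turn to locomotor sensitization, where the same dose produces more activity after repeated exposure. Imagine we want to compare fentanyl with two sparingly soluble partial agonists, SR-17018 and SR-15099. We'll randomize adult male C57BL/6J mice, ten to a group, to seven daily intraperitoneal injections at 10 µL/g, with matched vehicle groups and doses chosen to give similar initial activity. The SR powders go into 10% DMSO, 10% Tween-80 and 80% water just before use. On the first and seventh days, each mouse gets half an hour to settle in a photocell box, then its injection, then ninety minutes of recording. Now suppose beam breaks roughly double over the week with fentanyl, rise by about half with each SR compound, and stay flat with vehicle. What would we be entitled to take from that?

We have each mouse's response to the same dose on days one and seven, and a flat vehicle group tells us that handling, injections and familiarity with the box don't produce the rise by themselves. So we ask whether drug exposure could have changed instead of responsiveness.

The SR compounds are sparingly soluble, and some could precipitate in the abdomen. Could that reduce delivery by day seven and hide sensitization? Each injection is freshly prepared in the same way, and the day-one activity shows that an effective amount is absorbed. More decisively, we saw a rise. Falling exposure would make us underestimate sensitization, so it wouldn't undo the finding.

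The opposite possibility is that a deposit or slow clearance leaves drug behind, giving higher brain levels on day seven. To explain the whole effect, enough would have to remain a day after dosing to lift activity by half. Some carryover is plausible, but that much active opioid should also make the mice more active before their injection. We have the half hour in the box to check this against vehicle, bearing in mind that conditioned anticipation can also raise it. Nothing described points to carryover on that scale.

Finally, can we compare the sizes? Matching initial activity gives us a fair starting point, but it doesn't match receptor occupancy or duration of action, and ninety minutes may capture more of fentanyl's response than of a slowly absorbed compound's. That could matter for a twofold versus 1.5-fold ranking, though it leaves each within-drug rise intact.

Provided the changes hold up against vehicle, we're entitled to conclude that all three drugs produce locomotor sensitization under this regimen, with a smaller observed increase for the SR compounds. Partial agonism has not prevented sensitization here. We haven't shown that lower efficacy causes the difference, or that these compounds have less abuse liability.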